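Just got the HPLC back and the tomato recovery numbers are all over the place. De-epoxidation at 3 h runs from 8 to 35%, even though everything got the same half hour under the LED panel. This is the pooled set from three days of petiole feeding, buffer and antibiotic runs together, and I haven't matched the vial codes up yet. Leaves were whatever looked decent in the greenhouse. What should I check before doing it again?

Match up the vial codes first, then plot de-epoxidation by treatment and day. You've pooled buffer and antibiotic leaves, so 8 to 35% could simply be two groups. If the buffer leaves sit low and the antibiotic leaves high on each day, you probably have a treatment effect. Streptomycin, if that's what you fed, can slow zeaxanthin reconversion even when Fv/Fm matches the controls, possibly because it blocks PSII repair. If the values split by day, look at the weather and that day's solutions.

If there's still a wide spread within groups, I'd check these in order:

- Leaf age and light history affect both pool size and recovery. Take the youngest fully expanded leaf at the same time each morning, and split opposite leaflets between treatments.
- Petiole uptake varies a lot, which would mainly scatter the antibiotic group. Recut under water, feed for a fixed two to three hours in dim light, and weigh the tubes to estimate uptake. Discard wilted leaves.
- The same half hour may not mean the same light dose. Map light and leaf temperature under the panel, use the even area and randomise positions. Keep recovery at a steady 10 to 20 µmol photons/m²/s.
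- Extraction or integration could be adding noise. Check the separation of zeaxanthin from lutein, reinject a high and a low vial, and see whether values drift with run order. Freeze discs immediately and keep extracts cold and dark.

For the repeat, use five or six plants, with both treatments run each day. Take discs from each leaflet before the light, at the end of it, and after one and three hours, avoiding the midrib and measuring Fv/Fm alongside. That separates leaves that started or peaked higher from those that really recovered more slowly, which a single 3 h value can't do.

If uptake stays erratic, switch to vacuum-infiltrated discs and let the waterlogging clear before illumination. You may not need to repeat much at all if the decoded groups turn out to be tight.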